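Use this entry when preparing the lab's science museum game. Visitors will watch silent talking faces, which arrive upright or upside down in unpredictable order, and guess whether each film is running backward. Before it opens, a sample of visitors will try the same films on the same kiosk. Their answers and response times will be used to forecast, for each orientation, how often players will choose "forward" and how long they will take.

Answers in this task come from a viewer judging a face within a run of other faces. In mixed runs, upright faces get more "forward" choices and slightly quicker replies, differences not evident in single-orientation blocks. That calls for a blocked control when they are to be attributed to face processing. Here we only need forecasts for a game that is itself mixed, so their cause doesn't matter.

1. Shuffle orientations exactly as the game will, because blocked testing could miss differences that players will show.
2. Keep the game's length and response timing, so that the sample gets the same practice as future players.
3. Use the full film set, since films without blinks are harder and attract more "forward" guesses.
4. For each visitor, tabulate the proportion of "forward" choices and the response times by orientation and playback direction, as these are the quantities to be forecast.
5. Summarise across visitors, including the spread, and use these mixed-order figures directly, because they describe the conditions under which people will play.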